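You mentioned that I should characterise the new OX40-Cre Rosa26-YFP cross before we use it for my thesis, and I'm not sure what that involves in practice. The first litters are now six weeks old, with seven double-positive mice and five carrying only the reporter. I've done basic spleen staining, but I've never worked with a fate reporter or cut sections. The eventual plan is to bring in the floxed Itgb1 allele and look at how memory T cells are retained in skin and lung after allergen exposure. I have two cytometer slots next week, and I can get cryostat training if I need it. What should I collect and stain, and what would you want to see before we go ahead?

The main job is to find out which cells this Cre labels, including any that aren't T cells. YFP permanently marks cells that have expressed Cre, and their descendants, so it shows where Itgb1 is likely to be deleted. Skin matters most, because OX40-Cre also recombines extensively in healthy epidermis and hair follicles. Epithelial Itgb1 loss damages skin and hair, which could alter T cell retention by itself.

Take three double-positives and two reporter-only controls, split across your slots, with the first as a practice for the digests. Collect blood, spleen, skin-draining nodes, thymus, lung and ear skin. If your protocol allows, inject fluorescent anti-CD45 intravenously three minutes before culling to exclude circulating cells.

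Stain for viability, CD45, TCR beta, CD4, CD8, CD44, CD62L, CD25 and CD69, with a second panel for gamma delta TCR, CD19, NK1.1, CD11b, EpCAM and CD31. Keep the CD45-negative cells in your analysis, and prepare epidermis separately with trypsin to recover keratinocytes. Leave FITC free, use YFP-positive splenocytes as your single-colour control, and run unfixed, since Foxp3 buffers can destroy the signal.

Do get the cryostat training. Meanwhile, fix ear, back skin and inflated lung in 4% paraformaldehyde for two to four hours, sink in 30% sucrose and freeze in OCT. Cut 10 micron sections and stain with anti-GFP, CD3, keratin 14 and DAPI, alongside reporter-only tissue.

I'd want to see most Tregs and a good share of memory CD4 cells labelled, with few naive CD4 cells, fewer CD8 than CD4 cells, and essentially no B cells. Expect labelled keratinocytes. Lung epithelium is an open question, so look carefully there. Uniform labelling across lineages suggests germline recombination, which is frequent through fathers, so check that mouse's parents and pass one Cre copy through mothers. Use the remaining mice for an allergen pilot, since inflammation may broaden the labelling.

Plan on transferring T cells or marrow into congenically marked, Cre-negative hosts. Floxed alleles differ in sensitivity, so measure Itgb1 deletion in sorted keratinocytes and T cells once you have the cross. Intact mice may do if the epithelium is spared. If CD8 memory is your interest and labelling is poor, choose another driver before breeding in Itgb1.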